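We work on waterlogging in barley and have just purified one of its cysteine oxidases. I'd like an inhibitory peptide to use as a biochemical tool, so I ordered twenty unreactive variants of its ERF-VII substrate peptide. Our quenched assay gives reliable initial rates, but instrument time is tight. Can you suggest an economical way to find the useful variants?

Spend your first session deciding the order of addition. Arabidopsis PCO4 can speed up several-fold when it meets unreactive mimics before substrate, so routine preincubation could make you discard your best inhibitor. Matched vehicle misses this because the mimic itself causes the change. Whether barley behaves similarly is uncertain, and a small pilot will tell you.

1. Choose three or four variants. Place each in the substrate mix for one set of wells and in the enzyme mix for another.
2. Give both sets vehicle and unrelated-peptide controls, wait six minutes at 25 °C, and combine the mixes.
3. Fit the early linear part of each time course and calculate R, the variant's rate divided by that set's vehicle rate.

If preincubation raises R, screen all twenty by adding them together with substrate. If it lowers R, follow up possible slow inhibition. If the sets agree, you can reasonably preincubate. Accept hits only when R is below one beyond control variation, and confirm them with a concentration series in your chosen order.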